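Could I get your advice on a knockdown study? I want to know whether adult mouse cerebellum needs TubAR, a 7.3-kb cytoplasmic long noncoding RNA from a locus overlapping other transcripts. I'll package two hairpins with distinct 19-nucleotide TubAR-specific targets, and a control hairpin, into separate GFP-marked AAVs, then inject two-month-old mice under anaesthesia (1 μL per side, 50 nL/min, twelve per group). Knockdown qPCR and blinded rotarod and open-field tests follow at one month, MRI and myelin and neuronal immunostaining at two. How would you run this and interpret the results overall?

I start from what hairpin knockdown was built for: cytoplasmic messenger RNAs that Argonaute can reach and that have some unique sequence. A nuclear lncRNA might fail that test, but TubAR is cytoplasmic, and cleavage does not require translation. Its 7.3 kb could include folded or protein-covered stretches, though two separate sites and the qPCR deal reasonably with that.

Next I wonder about the overlapping transcripts. Deleting the locus could disrupt them, but hairpins act on RNA, and these targets are TubAR-specific. Collateral silencing would need a passenger strand to hit an antisense transcript, or a chance seed match, and both hairpins would have to produce the same phenotype that way. That seems unlikely. I would place the qPCR amplicon in unique sequence and measure the neighbours alongside it.

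I also consider that heavy hairpin expression can injure neurons by saturating microRNA machinery. That could mimic a requirement, but the control hairpin should reveal general toxicity at a matched dose. I would use moderate, equal titres and check that GFP-positive control tissue looks healthy.

I would therefore run the study essentially as planned. I would confirm both hairpins in cultured cells, map GFP spread and the cell types transduced, and take one-month qPCR tissue from the GFP-positive region of a designated subset or extra mice, preserving enough animals for two-month MRI and staining. If both hairpins lower TubAR and produce matching motor deficits with myelin or neuronal loss relative to control, I would conclude that adult cerebellum needs TubAR, without yet saying which cell type fails first. Hairpin-resistant rescue would strengthen that conclusion. If only one produces a phenotype despite similar knockdown, I would suspect an off-target effect. If neither does, I would conclude only that this degree of depletion, in the cells reached, is tolerated for two months.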